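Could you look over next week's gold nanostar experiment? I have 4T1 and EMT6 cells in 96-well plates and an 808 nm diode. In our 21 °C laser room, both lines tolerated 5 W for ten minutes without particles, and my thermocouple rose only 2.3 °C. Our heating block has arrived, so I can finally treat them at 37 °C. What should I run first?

First find your power again, because 5 W will probably damage your controls. Tolerance can fall three- to fivefold at 37 °C, even when thermal dose calculated from the thermocouple predicts safety. That range comes from few data, so check both lines.

1. Irradiate particle-free wells on the block for ten minutes at 0, 0.5, 1, 1.5, 2 and 2.5 W.
2. Measure viability and cell number at 24 hours against equally warmed, unirradiated wells.
3. For the nanostars, use a power below the more sensitive line's first decline, confirming 90% viability three times.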